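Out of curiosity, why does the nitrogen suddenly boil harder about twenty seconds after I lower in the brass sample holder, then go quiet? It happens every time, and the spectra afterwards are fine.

You're seeing the Leidenfrost effect come to an end, which is perfectly normal. The brass cools in three stages:

1. At first it is so much warmer than the nitrogen that a continuous film of vapour surrounds it. The gas insulates the metal, so it cools fairly slowly and the boiling is steady.
2. Once the brass is within a few tens of degrees of the liquid, it can no longer sustain that film. Liquid touches the metal directly, heat flows out much faster, and you get the sudden burst of bubbling.
3. That burst removes the remaining heat quickly. The holder reaches about 77 K, there is almost nothing left to drive the boiling, and it goes quiet.

The timing repeats because the holder has the same mass, shape and starting temperature each time. It also makes a handy signal that the holder is cold. Wait for the quiet, allow another half minute or so for the sample to catch up, then top up the nitrogen if needed and start your scan.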